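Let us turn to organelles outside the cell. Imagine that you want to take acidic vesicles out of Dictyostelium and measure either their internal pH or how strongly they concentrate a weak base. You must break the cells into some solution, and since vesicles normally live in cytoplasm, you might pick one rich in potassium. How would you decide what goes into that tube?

Decide by what preserves the gradient. Isolate vesicles from strain AX2 in more than about 25 mM monovalent ions and they stick together and lose acidity. Your imitation cytoplasm weakens the thing you came to measure. Perhaps protons exchange for outside cations, or perhaps clumps leak when resuspended, but neither idea has been tested.

So write this down: 20 mM HEPES/Tris at pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. Centrifuge quickly at 4 °C. We trust this recipe from successful use, without a direct contest against high salt. Adding 1 mM ATP buys about 0.3 pH units, but don't treat it as a repair.

Now, labs disagree about the salt effect, so see for yourselves. Split three FITC-dextran-loaded batches between this buffer and your usual one, matching pH, osmolarity and timing. Look for clumps, wash, and read pH promptly in low salt, with and without ATP, against 2 µM nigericin controls. Unless your usual buffer gives equally acidic, dispersed vesicles, use the sucrose.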